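In HT1080 human fibrosarcoma cells carrying a GFP reporter with 96 probe-binding sites in its 3′ untranslated region, electroporating a 2′-O-methyl ratiometric beacon at 1.6–4.8 µM raises the reporter's mRNA and protein at 24 hours, increasingly with dose. Beacons are fluorescent probes for counting RNA in live cells, and treating them as passive labels mistakes this raised expression for normal. Agreement with single-molecule fluorescence in situ hybridization (FISH) cannot exclude this, because both methods count the same RNA pool.

The cause is unknown. Bound beacons may stabilize the transcript, or a heavy probe load may raise expression without binding it.

For this system, use 0.4–0.8 µM in the electroporation mixture. This leaves expression at 24 hours without noticeable change and detects transcripts as well as higher doses do. Lower doses miss more transcripts. Count between 30 minutes and 5 hours after loading. At 0.8 µM, beacons miss about a quarter of FISH spots at 5 hours but over half by 24 hours. Whether high doses inflate early counts isn't established.

A 96-site reporter in Chinese hamster ovary (CHO) Tet-Off cells shows no rise over the same doses, although detection there is better at lower doses. Its vector and pulse settings also differ, so the cell line may not explain the difference. Ordinary FISH needs no precaution, because probes are added after fixation.

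With a new line, construct, probe design or delivery method, including shorter arrays and endogenous targets, check detection and expression separately.

1. To find a working dose, one workable recipe is to titrate 0.05–4.8 µM, fix at 5 hours and perform FISH against the coding region. Match spots in three dimensions and calculate the matched fraction of both FISH spots and beacon spots. Two-color FISH on the same transcript provides a benchmark, roughly three-quarters agreement for the HT1080 reporter. Take the lowest dose at which matching plateaus.

2. Load cells in triplicate with no probe, the working dose and 4.8 µM, using identical delivery settings. Measure mRNA by quantitative RT-PCR at your intended readout time and at 24 hours. Flow cytometry can also measure a fluorescent protein product, but protein lags behind RNA.

3. After any rise, try a non-targeting probe at the same dose. A persisting rise points to a general probe effect, while its disappearance points to binding.

If expression is unchanged, keep the working dose. If only the high dose raises it, stay at the working dose. If the working dose raises it, lower the dose and recheck both expression and detection. If no dose passes both checks, count by FISH in beacon-free cells.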